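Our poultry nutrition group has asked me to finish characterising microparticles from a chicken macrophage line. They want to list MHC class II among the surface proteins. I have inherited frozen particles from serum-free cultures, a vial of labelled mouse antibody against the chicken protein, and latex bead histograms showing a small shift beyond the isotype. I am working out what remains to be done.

I'm missing particles from chicken cells verified to lack class II. This antibody might stick to those too, however clean the isotype and particle-free tubes look. I'll prepare several batches identically, stain equal amounts from the same vial, and list the protein only if the macrophage excess repeatedly beats their batch variation.

Blocking doesn't satisfy every lab, so I'll also stain blocked beads carrying nothing. Should background linger, I'll try staining and washing the particles before attaching them. Changing that order won't excuse me from running the negative particles.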